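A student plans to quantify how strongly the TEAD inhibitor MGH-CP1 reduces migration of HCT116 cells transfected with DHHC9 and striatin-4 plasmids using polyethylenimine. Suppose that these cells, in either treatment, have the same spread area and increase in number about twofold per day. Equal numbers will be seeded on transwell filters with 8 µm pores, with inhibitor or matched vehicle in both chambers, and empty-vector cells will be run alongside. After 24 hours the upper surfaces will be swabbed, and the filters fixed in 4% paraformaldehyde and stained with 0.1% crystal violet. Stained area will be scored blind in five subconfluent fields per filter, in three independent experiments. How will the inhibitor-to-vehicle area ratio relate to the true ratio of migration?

It helps to follow the cells from seeding to the final image. Equal numbers land on each filter, where they can stay, cross, divide or die. My first thought is that a TEAD inhibitor could reduce growth or survival and so mimic slower migration. However, halving the signal that way would take roughly the loss of a whole day's doubling, and your cells increase twofold in both treatments. Division inflates both areas by about the same factor, which cancels.

Cells that cross can then stay on the underside, drop into the well or wash away during staining, while those left on top are swabbed off. Losses distort the ratio only if they differ between treatments. HCT116 cells are adherent, their equal spreading gives no hint of weakened attachment, and fixation secures them, so a substantial difference is unlikely. The remaining cells then become stained area. With equal footprints and subconfluent fields, that area is proportional to cell number, provided that the threshold excludes empty pores.

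Going back to the source, polyethylenimine will not transfect every cell, so both filters receive the same mixture of expressing and non-expressing cells. The result therefore describes the transfected culture as a whole, and your empty-vector arm shows how much of the response depends on the plasmids.

You should expect the area ratio to track the true migration ratio closely, without any growth correction. A ratio of 0.6, for example, would mean that about 40% fewer cells crossed with MGH-CP1.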